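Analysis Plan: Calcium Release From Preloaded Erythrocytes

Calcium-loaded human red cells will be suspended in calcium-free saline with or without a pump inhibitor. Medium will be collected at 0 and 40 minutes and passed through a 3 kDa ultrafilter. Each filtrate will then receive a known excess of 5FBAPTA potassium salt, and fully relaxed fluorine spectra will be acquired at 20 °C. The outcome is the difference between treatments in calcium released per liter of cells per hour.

The choice of peak model depends on what surrounds the chelator. When 5FBAPTA is inside red cells or their lysate, part of its calcium complex appears to bind protein and escapes detection at 20 °C. Such samples call for acquisition at 37 °C and inclusion of a broad third resonance near 7.3 ppm. In this study, the chelator is added only after ultrafiltration, which removes hemoglobin and other proteins, including any released by hemolysis. The protein-associated species therefore cannot form.

We will accordingly use the standard two-peak analysis at the planned temperature. The free area F and the calcium-bound area B will be integrated, and calcium in the tube will be calculated as the added chelator concentration times B/(F + B). No adjustment for undetected complex will be made.

Each value will be corrected for dilution and multiplied by the volume of medium per liter of cells. The initial value will be subtracted from the final one, and the difference divided by two thirds of an hour. Inhibited and untreated rates will be compared within each donor.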